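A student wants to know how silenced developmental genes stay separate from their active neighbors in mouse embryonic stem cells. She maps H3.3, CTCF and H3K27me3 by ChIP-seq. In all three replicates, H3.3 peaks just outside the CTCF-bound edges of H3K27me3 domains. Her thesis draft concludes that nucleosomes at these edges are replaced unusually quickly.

**What can she conclude?** She can report only H3.3 enrichment. Replicates establish that the peak is reproducible, without showing that it reflects replacement.

**Why might her inference fail?** Although H3.3 tracks turnover genome-wide, dCTCF-bound H3K27me3 boundaries in fly cells show low-salt H3.3 peaks where turnover is locally reduced. That evidence comes from one cell line, so the direction in mice remains open.

**What would settle it?** She should metabolically label new histones in her cells, account for nucleosome occupancy, and compare labeling at the peak with its flanks, analyzing CTCF-bound edges separately.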